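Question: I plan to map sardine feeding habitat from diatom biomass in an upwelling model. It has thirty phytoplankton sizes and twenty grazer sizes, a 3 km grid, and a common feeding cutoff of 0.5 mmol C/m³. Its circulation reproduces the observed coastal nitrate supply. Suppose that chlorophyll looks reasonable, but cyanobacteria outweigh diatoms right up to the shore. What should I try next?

Best answer: Most people would blame weak upwelling, but your nitrate supply already matches observations.

Look instead at the one rule that you apply to consumers of every size. When unequal competitors get equal shelter from being eaten, the contest tends to be settled by who can live on the least resource. The total can look fine while the wrong group holds it.

Your cyanobacteria are the best nutrient competitors, and your cutoff probably stops their small grazers while plenty of cells remain. They keep drawing nutrients that could have built diatoms, so your map would mark good sardine water as poor.

A shared refuge can leave diatoms scarcest even in coastal upwelling, and sliding it between 0.25 and 1 mmol C/m³ is unlikely to help. Make it rise with grazer size. The support comes from just one regional model, but this is the form known to allow coastal diatom dominance.

Give each grazer T = 0.012·V^0.27 mmol C/m³, with its volume V in µm³. Sum its prey, weighted by size preference, to get F, and take X = max(F − T, 0). Specific ingestion is gmax·X/(X + k)·(1 − exp(−ΛX)), using your existing maximum rate and half-saturation constant, and Λ = 1 m³/mmol C. Repeat with a coefficient of 0.025, keep the original run as a control, and choose using observed group biomass from coast to offshore.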